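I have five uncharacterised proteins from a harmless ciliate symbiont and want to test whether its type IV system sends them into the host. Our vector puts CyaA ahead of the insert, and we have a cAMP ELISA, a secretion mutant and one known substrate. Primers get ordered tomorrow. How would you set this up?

Order primers to make both CyaA–candidate and candidate–CyaA for all five. Signals are generally C-terminal, but some substrates only transfer efficiently with the reporter there, and relatives sharing a domain can behave oppositely. How often is unknown, so check each protein. Keep promoter and backbone identical, verify expression, and run your known substrate, reporter-only and host-only controls. Count a candidate if either fusion repeatedly beats background and loses signal in the mutant. A negative from just one orientation remains inconclusive, however strong its band on a blot.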